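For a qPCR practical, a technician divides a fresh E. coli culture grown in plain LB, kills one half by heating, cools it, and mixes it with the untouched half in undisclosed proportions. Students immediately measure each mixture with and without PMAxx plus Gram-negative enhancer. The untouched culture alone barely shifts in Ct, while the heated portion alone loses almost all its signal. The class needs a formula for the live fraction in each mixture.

Enhancer can mislead after ampicillin exposure, when even resistant cells may admit dye and drug-exposed controls become necessary. These cells grew in plain LB and were either untouched or killed, so the existing controls represent both populations. The ordinary calculation applies.

Without dye, all N templates amplify. With dye, approximately fN do, where f is the live fraction. Assuming doubling each cycle, reaching the same threshold requires f × 2^ΔCt = 1, where ΔCt is dyed minus undyed Ct. Hence f = 2^(−ΔCt). Keep the enhancer, and read a two-cycle delay as about one quarter alive.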